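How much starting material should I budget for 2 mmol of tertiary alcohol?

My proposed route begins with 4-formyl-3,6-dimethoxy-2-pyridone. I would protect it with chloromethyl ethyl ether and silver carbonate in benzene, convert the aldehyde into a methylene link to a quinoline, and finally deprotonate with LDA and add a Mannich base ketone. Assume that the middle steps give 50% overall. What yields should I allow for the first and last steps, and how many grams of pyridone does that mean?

Best answer: Budget about 2.2 g, but change your first step, because extra material won't rescue the route as written. Silver carbonate in benzene puts the ethoxymethyl group entirely on this pyridone's nitrogen. The quinoline derivative of that isomer fails under the LDA conditions that couple the O-isomer.

Use diisopropylethylamine (DIPEA) in DMF and leave the silver out. You get about 4:1 in favour of oxygen and can plan on isolating around 70% of the O-ether. Don't substitute another solvent for convenience: with the same base, dichloromethane favours nitrogen about 4:1, and benzene gives hardly any O-ether.

Allow roughly 60% for the final addition. Your overall yield is then 0.70 × 0.50 × 0.60 = 0.21, so 2 mmol of alcohol needs about 9.5 mmol of pyridone. Starting with 12 mmol, which is 2.2 g at 183 g/mol, projects to about 2.5 mmol.

Here is the order of work.

1. Take up the 12 mmol in 40 mL of DMF.
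2. Add 24 mmol of DIPEA and then 36 mmol of chloromethyl ethyl ether. Treat the latter as a volatile carcinogen and keep it in the hood.
3. Stir at room temperature for 3 hours, work up, and run a silica column in 9:1 hexanes/ethyl acetate.
4. Identify the O-ether by its acetal carbon near 91 ppm. The corresponding N-isomer signal is expected around 71–78 ppm. Do this on a small pilot portion before committing the rest.
5. Install the quinoline on the O-isomer.
6. Treat that intermediate with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, add the ketone, and allow 5 hours before quenching.

Set aside 2.2 g of pyridone and protect it with DIPEA in DMF.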